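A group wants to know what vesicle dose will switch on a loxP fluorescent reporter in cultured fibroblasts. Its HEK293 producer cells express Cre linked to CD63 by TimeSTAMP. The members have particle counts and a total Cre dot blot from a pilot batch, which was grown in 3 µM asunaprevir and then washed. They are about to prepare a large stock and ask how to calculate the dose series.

Make the stock without asunaprevir, and base the doses on free Cre per particle. The reason follows from how Cre gets into a vesicle.

Unanchored Cre is barely packaged, so loading requires an intact fusion. Release requires that same fusion to be cut. If L is total Cre per particle and f is the cleaved fraction, N particles supply:

D = N × L × f

Instant cleavage would drive L toward zero, which is the argument for an inhibitor. However, cleavage appears slow enough to leave L useful without one. With inhibitor, f is near zero, and neither washing nor prolonged warming appreciably raises it. Since f also stops rising in isolated drug-free vesicles, production sets L × f. A dot blot measures only L, so it can make a batch with almost no releasable cargo look excellent.

The procedure follows:

1. Harvest untreated cultures about 48 hours after transfection, then purify and use or freeze directly. Prepare a 3 µM drug reference and an unanchored Cre control alongside.
2. Run lysates and equal particle numbers on a western blot. With free signal F near 38 kDa and fusion signal U near 100 kDa, f = F/(F + U).
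3. Rank batches by q = F/particles loaded. A relative dose D then needs N = D/q particles.
4. Verify that f holds steady between 0 and 24 hours at 37 °C, and that protease destroys the Cre only when detergent is added.
5. If q is small, remake the stock, preferably with a Synechocystis DnaB mini-intein bearing C1A and S155D.
6. Measure delivery independently, because D ignores endosomal escape. Titrate chloroquine around 50 µM, track viability, include fusogen-bearing Cre vesicles as a positive control, and score at 48 hours.

Treat q as approximate. The supporting evidence covers one anchor and one cargo, and recombination has been demonstrated only with the intein linker, so pilot the series before scaling up.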